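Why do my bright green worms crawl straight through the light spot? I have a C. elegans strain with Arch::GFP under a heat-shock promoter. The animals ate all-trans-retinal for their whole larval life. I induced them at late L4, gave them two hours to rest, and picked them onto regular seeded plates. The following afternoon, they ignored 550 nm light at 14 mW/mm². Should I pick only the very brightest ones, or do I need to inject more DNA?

**Best answer:** Change the feeding schedule first. Your worms probably ran out of retinal before most of their Arch existed. The unbound pool seems to fall too low around 6 hours after removal from supplemented food, but Arch takes around 12 hours after induction to work fully. Picking brighter animals won't fix that, since the GFP shines with or without retinal.

You can check today. Put the nonresponders on bacteria with 500 µM retinal, wait at least 3 hours, and illuminate again. Most should stop if the cofactor was missing.

Next time, give 30 minutes at 37°C, keep the worms on retinal in the dark at 20°C, and assay 12–24 hours later. Your light level should be adequate. If you need regular plates, switch at 24 hours, because retinal already bound to Arch keeps it usable for at least another day.

The 6-hour estimate is indirect and not well established, so include always-fed and never-fed worms. I would expect your present schedule to match the never-fed ones.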